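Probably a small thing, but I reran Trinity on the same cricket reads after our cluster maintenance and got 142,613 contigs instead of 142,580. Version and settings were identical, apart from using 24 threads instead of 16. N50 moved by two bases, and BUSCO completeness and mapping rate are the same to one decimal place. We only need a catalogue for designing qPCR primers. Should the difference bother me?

No, that's normal. Trinity isn't fully deterministic, and parallel steps can resolve ties differently from run to run, even with the same thread count. A difference of 33 contigs is about 0.02%, and your other metrics show that the assemblies are equivalent for your purpose.

Pick one, preferably whichever you've already annotated, and archive that FASTA with the version and command. Trinity's contig IDs don't carry over between runs, so save the actual target sequence alongside each primer pair.

For the primers, aim for products of 80 to 150 bases, lengths of 18 to 24 bases, 40 to 60% GC and melting temperatures near 60°C. To measure a whole gene's expression, choose a well-covered coding region shared by its isoforms. Look at the mapped reads so that you can avoid SNPs under the primers, particularly at the 3' ends, and BLAST each pair against the whole assembly to catch paralogues. Several hits to isoforms of the same gene are expected.

The transcriptome won't reliably show where the introns are, so use a cricket genome to place primers across them if you can. Treat the RNA with DNase and include a no-RT control. A single melt peak and 90 to 110% efficiency on a dilution series mean a pair is ready to use.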